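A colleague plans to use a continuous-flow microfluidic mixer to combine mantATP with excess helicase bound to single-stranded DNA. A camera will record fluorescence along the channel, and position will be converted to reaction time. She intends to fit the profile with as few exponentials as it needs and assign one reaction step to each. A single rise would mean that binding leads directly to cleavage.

The last inference is unsafe with any mixer. On limited evidence, PcrA helicase shows a slow rise with deac-aminoATP that isn't apparent with mantATP. Departing product might cancel the rise, or the labels might sense different changes.

If she sees only one phase, she should first confirm hydrolysis. Next she should mix enzyme-DNA with a large excess of mantADP at several concentrations, fit kobs = kon[mantADP] + koff, and check koff by chasing with unlabeled ADP. With Kd = koff/kon, the share of product retained is about [E]/([E] + Kd), where [E] is the enzyme concentration after the streams merge. Poor retention calls for a hydrolyzable analog whose diphosphate binds more tightly. Nearly complete retention makes cancellation unlikely, but mant could still be blind to a step.

Any slow phase should be independent of enzyme concentration. She can place it before cleavage only if it survives with identically labeled ATPγS under verified negligible hydrolysis.

I recommend keeping the mixer, adding the affinity measurement and a second analog, and dropping the rule that phases count steps.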